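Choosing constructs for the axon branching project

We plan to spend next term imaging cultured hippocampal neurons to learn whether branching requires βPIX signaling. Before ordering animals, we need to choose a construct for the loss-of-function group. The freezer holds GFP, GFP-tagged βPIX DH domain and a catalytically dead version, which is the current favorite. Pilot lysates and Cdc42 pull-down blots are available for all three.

Do not assign the dead fragment to that group until you know which way it moves Cdc42. The DH domain is also where active non-muscle myosin II binds and suppresses Dbl-family GEFs. A dead copy can raise Cdc42-GTP, apparently by displacing endogenous GEFs, so you could spend the term imaging a gain of function. The evidence is limited and labs disagree, so check in our cultures.

1. List the fragment's binding partners. Competing for a substrate or activator should lower activity, while competing for an inhibitor should raise it.
2. Requantify the pilot as (pulled-down/total Cdc42) for each fragment divided by (pulled-down/total Cdc42) for GFP. This step matters most, because comparing only the two fragments conceals shared effects. Similar increases at matched expression suggest a noncatalytic mechanism.
3. Immunoprecipitate endogenous βPIX with an antibody recognizing a region outside the DH domain, which avoids capturing the fragment. Less myosin IIB per unit of recovered βPIX supports displacement.
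4. Treat control neurons with 50 µM blebbistatin for 30–60 minutes to see what releasing GEFs by another route does.
5. Assay Rac1 too, since the responding GTPase can depend on cell type.
6. Keep growth factor exposure and harvest times identical. Nerve growth factor can briefly separate the complex within about ten minutes.
7. Ask whether displacement survives dominant negative PAK1, because active Cdc42 can itself break up the complex. Also ask whether GEF depletion blunts activation, allowing that several GEFs may contribute. These checks will not exclude every alternative.

If the dead fragment raises either GTPase, use βPIX knockdown with a rescue control instead. Consider the fragment only if it demonstrably lowers activity. Evaluate any full-length dead GEF separately, as its other domains can make it dominant negative, and do not expect release where myosin holds little GEF.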